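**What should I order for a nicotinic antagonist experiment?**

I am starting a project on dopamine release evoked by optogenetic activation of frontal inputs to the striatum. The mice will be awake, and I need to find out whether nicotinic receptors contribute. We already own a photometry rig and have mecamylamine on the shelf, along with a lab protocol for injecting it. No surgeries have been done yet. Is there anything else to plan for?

**Best answer:** Implant optofluid cannulas, so that you can infuse mecamylamine into the very tissue you illuminate and record. This choice can decide whether you see any effect. Local delivery takes away roughly half to two thirds of the optogenetic response, whereas your injection protocol may take away nothing, even at a 10 mg/kg dose that clearly blunts sensory-evoked dopamine.

You will also need a pump and a 10 µL gas-tight syringe. Make a fresh, filtered solution of 2 µg/µL in sterile saline. Stimulate twice a minute for about 7.5 minutes, infuse for 10 minutes at 0.06 µL/min, and repeat the stimulation block. Divide the second block's peak by the first and multiply by 100. Every mouse should have a counterbalanced saline day too, since fluid and time can themselves shrink the signal.

Budget for an acetylcholine sensor as well. Mecamylamine this concentrated can affect NMDA receptors, and intact evoked acetylcholine would argue against that explanation. Experience covers just one concentration in dorsomedial striatum, so try a few animals before committing the cohort.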